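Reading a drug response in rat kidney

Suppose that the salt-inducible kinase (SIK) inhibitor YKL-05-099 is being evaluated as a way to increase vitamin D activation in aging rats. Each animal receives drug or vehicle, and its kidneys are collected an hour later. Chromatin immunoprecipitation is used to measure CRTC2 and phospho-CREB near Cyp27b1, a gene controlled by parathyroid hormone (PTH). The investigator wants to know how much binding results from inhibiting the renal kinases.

Comparison with vehicle cannot establish this, because inhibiting a downstream step in an animal can raise the upstream hormone. YKL-05-099 can raise PTH, producing a hormone-sized phospho-CREB response where only CRTC2 recruitment was expected. Measure serum PTH and the suppressor FGF23 from 30 minutes to 24 hours, including harvest. Compare a structurally unrelated inhibitor, such as SK-124, confirming that it recruits CRTC2 without raising PTH. Shared effects are probably on-target, while those confined to PTH-raising treatments are probably indirect. Findings vary between laboratories, so verify the hormone response in your rats.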